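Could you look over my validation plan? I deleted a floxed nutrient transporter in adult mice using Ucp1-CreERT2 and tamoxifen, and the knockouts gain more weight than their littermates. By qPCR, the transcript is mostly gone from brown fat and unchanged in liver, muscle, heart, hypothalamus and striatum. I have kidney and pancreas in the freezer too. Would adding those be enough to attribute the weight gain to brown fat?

Calling this deletion exclusive to brown fat would overlook the choroid plexus, where Ucp1-CreERT2 can recombine in a small fraction of cells even when a panel like yours is negative. Kidney and pancreas won't close that gap.

Before picking more tissues, cross your driver to Rosa26-tdTomato. Use your experimental age, tamoxifen schedule and housing temperature, with Cre-negative mice for background and uninduced carriers for leakiness. Scan the organs widely under a fluorescence stereomicroscope, then cut sections, including the ventricles with the plexus intact.

Dissect each labeled site separately and test for your recombined allele by PCR, since the reporter may recombine more easily than your gene. If the transporter is deleted somewhere it could influence weight, confirm with an independent driver or local deletion.

The plexus evidence is limited and qualitative, and establishes neither target loss nor a physiological effect. Until you have looked, list the tissues tested and add: "Reporter recombination has been described in a small fraction of choroid plexus cells with this line, a site we did not examine."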